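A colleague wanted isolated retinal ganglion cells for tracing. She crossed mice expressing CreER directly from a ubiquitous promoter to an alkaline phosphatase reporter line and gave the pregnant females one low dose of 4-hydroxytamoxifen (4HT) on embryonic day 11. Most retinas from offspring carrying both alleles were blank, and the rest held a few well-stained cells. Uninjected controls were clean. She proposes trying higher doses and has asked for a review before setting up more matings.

Her CreER is expressed directly, with no Tet-responsive promoter involved. Blank retinas call for a different remedy when CreER depends on doxycycline and rtTA, because that promoter can lose inducibility if left idle in the early embryo, probably through epigenetic silencing. Extra 4HT cannot compensate, so with both components at Rosa26, doxycycline should start on embryonic days 2–4. Her mice have no such promoter to keep active, and her proposal is sound. She should raise 4HT stepwise, keep the injection day and uninjected controls, and choose the dose giving the most traceable retinas.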